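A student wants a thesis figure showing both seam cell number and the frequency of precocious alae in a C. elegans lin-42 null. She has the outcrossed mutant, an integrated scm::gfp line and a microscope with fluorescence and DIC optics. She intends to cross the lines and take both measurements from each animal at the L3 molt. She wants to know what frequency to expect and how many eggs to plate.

The usual approach assumes that the marked mutant keeps its original penetrance, but scm::gfp can take precocious alae from nearly universal to nearly absent.

Let p be the probability of early alae in unmarked mutants and q the probability in marked ones. Scoring green animals estimates q, whereas the thesis needs p. Wild-type carriers cannot show that p equals q, because they have no early alae to lose. Neither can cell counts, because suppressed mutants retain 16 seam cells per side. Expression pattern is no guide either, since hypodermal reporters differ in whether they interfere. Both probabilities must therefore be measured.

1. Establish p in unmarked mutants by DIC, recording absent, partial and complete alae separately.
2. Hatch all strains onto food at low density, since starvation also suppresses the phenotype. Follow individuals to confirm that vulval invagination marks the L3 molt in those that keep growing.
3. Choose the sample size. About 20 per genotype reveals a collapse. For a 95% margin of ten percentage points near one half, n = 1.96² × 0.5 × 0.5 / 0.1², or about 100. Roughly three quarters arrest young, so plate more than 400 eggs to score 100.
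4. Score marked and unmarked mutants side by side. Apply Fisher's exact test to both the any-alae and complete-alae fractions.
5. If they differ, count cells in the marked strain and score alae in the unmarked one. Alternatively, try elt-5::his-24::mCherry, which appears to preserve the phenotype, and test it the same way.
6. Confirm any later suppression or rescue without the reporter, adding a promoter-only array as a control for weak multicopy rescue.

The evidence covers one null allele and one phenotype. It does not show distorted cell counts, and other mutants or single-copy reporters need their own comparison.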